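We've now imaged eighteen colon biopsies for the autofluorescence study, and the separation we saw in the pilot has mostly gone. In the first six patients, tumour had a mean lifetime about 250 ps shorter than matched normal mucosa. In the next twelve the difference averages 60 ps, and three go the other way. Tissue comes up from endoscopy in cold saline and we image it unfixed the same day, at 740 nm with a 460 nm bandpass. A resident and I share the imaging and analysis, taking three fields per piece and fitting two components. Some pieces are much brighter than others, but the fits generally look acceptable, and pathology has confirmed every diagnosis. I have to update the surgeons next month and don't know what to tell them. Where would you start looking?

I'd start with time from biopsy to imaging. Your channel is mostly NAD(P)H, whose lifetime shifts with oxygenation, temperature and viability, and "same day" leaves room for handling to have drifted since the pilot.

Plot tumour and normal lifetimes separately against delay, date, operator and brightness. Seeing which tissue moved, and whether gradually or in a step, will help separate these causes:

- Handling may have changed. A trend with delay or imaging order points here. Aim to image within 30 to 60 minutes, at a fixed temperature in buffered medium with glucose, alternating which piece goes first.
- The fields may contain different tissue. Collagen and bright lamina propria cells contribute at 460 nm, which could explain the brightness variation. Reanalyse with epithelial masks at comparable depths. Pathology confirms the biopsy, but your three fields could still miss the tumour.
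- The analysis may differ between you. Refit all eighteen blinded, with identical thresholds, binning, fitting method and definition of mean lifetime. Amplitude and intensity weighting give very different numbers from equally good fits. Pixel fits can also read short at low counts, though not in every setup, so check a few dim and bright pieces against one pooled fit per mask.
- The instrument may have drifted, or bright pieces may be causing pile-up, which shortens lifetimes. Check count rates and service dates, and record an instrument response and lifetime standard each session.

The pilot may also simply have overestimated the effect, as promising results from six patients often do. If the blinded reanalysis and records reveal nothing, accept that the difference is probably smaller and plan numbers around the later twelve. Compare the scatter between fields with that between patients, too. If fields dominate, take six to eight per piece.

I'd tell the surgeons that tumour lifetime was still shorter in nine of the twelve new patients, but that the difference is smaller and doesn't yet support classifying individual biopsies. Show all eighteen pairs, averaging about 120 ps, with the two batches marked and confidence intervals, and ask them to record the time each biopsy is taken.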